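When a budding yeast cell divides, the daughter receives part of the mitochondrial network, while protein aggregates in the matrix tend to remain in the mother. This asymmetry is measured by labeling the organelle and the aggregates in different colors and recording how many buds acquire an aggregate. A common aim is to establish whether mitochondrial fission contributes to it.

A sound test removes fission while preserving tubular shape. The dnm1Δ single mutant fails this requirement, because continuing fusion produces nets in which aggregates concentrate. The expected retention defect can be concealed or reversed, and the uneven distribution defeats normalization by volume.

The principal comparison is therefore between wild type and dnm1Δ fzo1Δ, which remains tubular and should show slower clustering and greater inheritance. A second tubular strain, dnm1Δ mgm1Δ, probes residual clustering because its matrix is thought to be discontinuous. The single mutant serves only to control for morphology. Always delete DNM1 first to preserve mitochondrial DNA, and verify shape and absent fission by time-lapse imaging.

Generate several aggregates with an induction of about 90 minutes, then track their number and spread for at least another 90. Score inheritance in roughly 150–300 cells of each genotype, also comparing cells with equal initial counts.

Interpret defects as evidence for remodeling, since both double mutants lack fusion and Mgm1 also organizes cristae. Support is limited to one model protein in one background, so other systems need their own checks.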